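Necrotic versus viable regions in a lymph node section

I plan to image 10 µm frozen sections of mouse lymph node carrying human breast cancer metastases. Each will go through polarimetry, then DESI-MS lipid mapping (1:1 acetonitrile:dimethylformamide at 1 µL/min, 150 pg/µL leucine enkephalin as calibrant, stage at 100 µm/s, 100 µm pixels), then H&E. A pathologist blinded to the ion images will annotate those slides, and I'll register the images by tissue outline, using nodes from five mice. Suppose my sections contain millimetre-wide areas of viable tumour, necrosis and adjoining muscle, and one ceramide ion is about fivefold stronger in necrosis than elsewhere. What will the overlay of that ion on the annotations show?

Let's start with what DESI followed by H&E was built around: thin, unfixed frozen sections whose architecture is held together by protein and which stick well to glass. The method relies on the solvent removing lipids and small metabolites while leaving that scaffold and the nuclei in place. So we should ask whether the spray could damage our sections enough to confuse the pathologist.

Acetonitrile with dimethylformamide is a standard choice precisely because it preserves morphology. At 100 µm/s, each pixel gets about a second of spray and roughly 17 nL of rapidly evaporating solvent. Haematoxylin stains chromatin and eosin stains protein, and routine histology strips out lipids with alcohol and xylene anyway. Viable tumour should keep its intact nuclei, necrosis its eosinophilic debris and nuclear fragments, and muscle its fibres. Necrotic tissue is less cohesive than the ideal specimen, so we might lose a few flakes, but we would have to lose much of a millimetre-wide region to change the annotation. That is unlikely under these conditions.

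Next, could we put the signal in the wrong place? Outline registration and the spray footprint might together blur or shift a boundary by roughly one or two pixels. Our regions are ten or more pixels across, and we are staining the very section we scanned, with adjoining muscle to help fix its orientation. That error affects the margins but cannot move a fivefold contrast into a different compartment.

We should therefore see the ceramide ion concentrated over the areas annotated as necrosis, about five times stronger than over viable tumour and muscle. The borders will be slightly soft, with intermediate values in pixels that straddle living and dead tissue. The planned sequence should give a readable H&E and a clear match.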